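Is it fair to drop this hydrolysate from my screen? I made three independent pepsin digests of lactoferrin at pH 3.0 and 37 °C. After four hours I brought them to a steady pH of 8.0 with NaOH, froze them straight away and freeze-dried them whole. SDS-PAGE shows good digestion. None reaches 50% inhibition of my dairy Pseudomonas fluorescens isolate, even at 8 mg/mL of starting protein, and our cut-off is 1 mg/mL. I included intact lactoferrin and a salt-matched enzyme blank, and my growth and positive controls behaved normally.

Your digests went from 37 °C to pH 8.0 and then into the freezer, so the pepsin was inactivated without any heating. That makes your negative result straightforward to accept.

The time to hesitate is when a digest has been stopped with the customary 15 minutes at 80 °C. That can cost a crude lactoferrin hydrolysate much of its activity, even though lactoferricin itself tolerates heat, and such a sample deserves an unheated retest before rejection. Yours is already the unheated preparation, so adding a heated comparison would not change your decision.

You have also tested the whole mixture, confirmed digestion and reproduced the result independently. Activity varies greatly between species, and a properly prepared digest can simply be ineffective against a given target.

Report the minimum inhibitory concentration as greater than 8 mg/mL of starting protein, stating the isolate, medium, endpoint and stopping procedure, and drop the hydrolysate for this target. Judge intact lactoferrin separately from its own wells, since it can outperform its digests.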